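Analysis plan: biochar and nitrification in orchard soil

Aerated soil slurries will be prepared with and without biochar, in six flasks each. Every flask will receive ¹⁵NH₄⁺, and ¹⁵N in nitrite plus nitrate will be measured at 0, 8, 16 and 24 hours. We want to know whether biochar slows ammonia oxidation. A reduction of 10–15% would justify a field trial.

Labeled product accumulates at the oxidation rate multiplied by ammonium's current ¹⁵N fraction, F, and that fraction falls as mineralization releases unlabeled ammonium. If biochar accelerates this decline, dividing by starting F could create the entire reduction we seek. Replicates would share the error, and time courses would still look straight.

We will therefore measure F in each flask at every sampling, average it over time by the trapezoidal rule, and calculate:

Oxidation rate = ¹⁵N accumulation rate in nitrite plus nitrate / time-averaged F.

The primary outcome will be the biochar-to-control ratio of these rates, with its confidence interval. We will show the ratio based on starting F alongside it to reveal how much dilution mattered. No shared correction factor will be applied, since turnover may differ between treatments.

Inhibition will be claimed only if it persists after correction. Should the later F measurements fail, we will report apparent rates and state that slower oxidation cannot be separated from faster label dilution.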